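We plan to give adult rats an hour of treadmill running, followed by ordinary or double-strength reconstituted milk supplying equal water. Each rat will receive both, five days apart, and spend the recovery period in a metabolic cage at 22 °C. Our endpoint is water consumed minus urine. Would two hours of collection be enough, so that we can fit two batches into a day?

The schedule depends on what the endpoint captures. You are converting an overall balance into one process, and any other process affecting that balance will be mistaken for it. Microbiologists can be caught this way when they convert nitrite production into benzene breakdown. In diluted cultures, nitrite rises before benzene is touched, probably because other microbes are consuming vitamins.

For you, the other contributor is water sitting in the intestine or leaving in faeces. I suspect it will favour double strength, and a short window could end before the loss becomes visible.

In people, concentrated milk drinks can be malabsorbed after hard exercise even without known lactose intolerance. Stool losses can cancel or reverse the urine saving, and symptoms may peak only after three to four hours. Rats need their own check, so pilot both drinks with hourly collections for at least six hours, plus an overnight collection. Keep faeces apart from urine, watching for loose stool running into the funnel, and weigh them fresh and dried. Subtract faecal water for each drink, and set your window to cover any excess loss, even if that means one batch a day.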